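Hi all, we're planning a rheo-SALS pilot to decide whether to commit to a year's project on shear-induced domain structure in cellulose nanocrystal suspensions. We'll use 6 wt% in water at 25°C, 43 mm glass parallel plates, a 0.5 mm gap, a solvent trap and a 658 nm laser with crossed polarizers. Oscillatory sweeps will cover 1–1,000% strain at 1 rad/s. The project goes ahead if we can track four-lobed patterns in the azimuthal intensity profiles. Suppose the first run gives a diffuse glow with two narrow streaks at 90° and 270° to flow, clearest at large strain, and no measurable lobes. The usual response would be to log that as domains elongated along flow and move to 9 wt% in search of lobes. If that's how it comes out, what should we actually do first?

Domains elongated along flow would scatter perpendicular to it, and stronger alignment at large strain is reasonable, so the usual reading fits. But does it justify 9 wt%? A higher concentration could supply more ordered domains, yet it could also gel the suspension or add multiple scattering. With a diffuse glow already present, I can't tell whether lobes are absent or buried. Drying seems a weaker concern with a solvent trap at 25°C.

Do I know that the streaks come from domains at all? Narrow streaks can also arise from reflections, aperture edges or fine marks on glass, and circular wear marks would run locally along flow. Their strain dependence initially seems to rule out the optics. However, a nanocrystal suspension is birefringent, and shear changes how much of the main beam it passes through the analyzer. A fixed instrumental streak could therefore brighten with strain without any elongated domains. Larger oscillations also carry more of the moving plate through the beam.

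An ordinary water blank could falsely reassure me. Water between crossed polarizers leaves the beam extinguished, so it might look clean simply because the stray light is blocked too. I need the plates moving and comparable light reaching the camera. If the streaks then appear without nanocrystals, I can't count them as evidence of domains, and the optics need attention before missing lobes mean much. If they don't, the structural reading becomes much stronger and 9 wt% is a reasonable next trial.

I'm unsure which origin will win, but confident that this short test should precede either logging elongation or changing concentration. I would first run water through the same sweep with the same plates, gap and exposure, recording with the analyzer crossed and then turned just enough to match the sample's transmitted intensity.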